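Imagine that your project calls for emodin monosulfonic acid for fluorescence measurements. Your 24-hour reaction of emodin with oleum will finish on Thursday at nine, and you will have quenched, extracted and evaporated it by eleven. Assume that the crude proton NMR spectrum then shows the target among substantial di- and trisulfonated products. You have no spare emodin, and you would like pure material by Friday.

Has the reaction failed?

No. In this crude, the more heavily sulfonated products give up their extra sulfonic acid groups within roughly three hours in acetonitrile/hexane at room temperature, so one monosulfonic acid is left.

Why not start separating at eleven?

You would be removing material that can turn into your target by midafternoon.

What should you do on Thursday?

Stir the crude under those conditions and repeat the NMR at one and three hours. Then purify on silica with 10:1 ethyl acetate/ethanol, for about three quarters of the theoretical amount.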